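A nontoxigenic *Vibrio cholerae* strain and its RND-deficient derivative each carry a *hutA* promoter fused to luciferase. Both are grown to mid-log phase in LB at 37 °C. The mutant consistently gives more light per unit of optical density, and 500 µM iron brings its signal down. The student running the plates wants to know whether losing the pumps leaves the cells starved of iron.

Start with what produces the light. The promoter responds both to relief of Fur repression and to activation by the envelope stress regulator CpxR. As a rough model, write the mutant-to-parent ratio as R = F × C, where F and C are the fold changes contributed by each regulator. One ratio cannot determine two unknowns.

Iron pushes F toward 1. It also pushes C toward 1, presumably by repressing synthesis of vibriobactin, whose retention appears to trigger Cpx. Deleting *vibF* likewise quiets Cpx. Rescue is therefore expected under either explanation.

To isolate F, remove C. Delete *cpxR* in both strains, which fixes C at 1, and measure R again. Then estimate the Fur contribution independently with *irgA*, *tonB1* and *vibF* reporters, since iron shortage should lift them together. Confirm that the reporters respond to an hour in about 130 µM dipyridyl, even without CpxR, and that equimolar iron prevents this.

Several ratios remaining above 1 without CpxR support Fur derepression. In LB, expect instead a flat panel and loss of the *hutA* difference. That means Cpx activation, with no evidence of iron limitation in this medium.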